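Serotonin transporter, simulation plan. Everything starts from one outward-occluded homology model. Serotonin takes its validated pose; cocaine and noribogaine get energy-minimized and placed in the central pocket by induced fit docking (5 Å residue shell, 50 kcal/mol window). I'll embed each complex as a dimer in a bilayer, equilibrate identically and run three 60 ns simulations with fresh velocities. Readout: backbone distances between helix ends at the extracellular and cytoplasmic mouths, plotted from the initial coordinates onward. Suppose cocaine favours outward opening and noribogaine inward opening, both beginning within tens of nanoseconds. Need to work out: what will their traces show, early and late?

The first point on each trace depends on whether docking has already moved the atoms being measured. Induced fit does reshape the protein separately for each ligand, and a 50 kcal/mol window admits a generous range of poses. However, refinement is confined to residues within about 5 Å of the ligand and consists mostly of side-chain repacking with small backbone adjustments. The helix ends at the mouths lie roughly 10–20 Å from the pocket, largely outside that shell. Docking would need to shift them by an ångström or more to build in a meaningful difference, whereas the likely shift is zero to a few tenths. Altered pocket contacts can drive later movement without separating the initial distances.

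Equilibration could introduce small offsets before production begins, but plotting from the initial coordinates captures their development. Shared relaxation of the homology model may also move all three systems together at first, with thermal fluctuations of roughly an ångström obscuring early differences.

The traces should therefore start at essentially the same outward-occluded values, overlap during the first few nanoseconds, and separate over tens of nanoseconds. With cocaine, the extracellular distance should rise while the cytoplasmic distance stays near its closed value. With noribogaine, the cytoplasmic distance should rise while the extracellular mouth stays occluded or narrows. Onset will vary among runs and protomers, and the late separation will probably be a few ångströms at most, representing partial opening in opposite directions from a common start.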